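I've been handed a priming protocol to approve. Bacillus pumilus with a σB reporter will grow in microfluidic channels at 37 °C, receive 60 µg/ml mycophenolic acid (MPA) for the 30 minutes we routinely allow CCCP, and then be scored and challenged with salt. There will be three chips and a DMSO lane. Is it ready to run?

The waiting time belongs to another compound. If the new one is slower, unfinished induction will read as no induction. Tobacco-family leaves engineered to make bioplastic are similar: harvest when fluorescent reporters peak, and working constructs look dead because polymer lags behind.

My slow product may be the MPA response. I could challenge unprimed cells and dismiss priming altogether.

So, not yet. In B. subtilis mother machines, 40 µM CCCP reaches half-maximum in about 20 minutes and fades, while this MPA dose takes about 190 minutes and persists. I only suspect the same of B. pumilus. I'll image MPA alone every 10 minutes for at least 10 hours, then schedule scoring and salt where induction holds above 90% of maximum.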